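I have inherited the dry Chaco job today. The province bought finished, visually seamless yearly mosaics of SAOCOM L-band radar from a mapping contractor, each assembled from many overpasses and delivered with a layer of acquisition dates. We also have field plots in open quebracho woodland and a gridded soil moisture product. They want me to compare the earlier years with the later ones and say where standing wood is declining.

Although this isn't ALOS, I still have differently dated paths, so wetter passes could masquerade as change. The contractor's blending may have weakened the relationship with soil moisture, so regression could leave stripes. I'll calculate annual percentage change for every early–late pairing and split each map by path combination. Within overlapping windows several paths wide, I'll flag combinations whose change statistics fall outside the 10th–90th percentiles, masking those flagged in most windows. Each year's weight in its period's composite will be its count of surviving pairs. Then I'll check whether the seams have faded.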